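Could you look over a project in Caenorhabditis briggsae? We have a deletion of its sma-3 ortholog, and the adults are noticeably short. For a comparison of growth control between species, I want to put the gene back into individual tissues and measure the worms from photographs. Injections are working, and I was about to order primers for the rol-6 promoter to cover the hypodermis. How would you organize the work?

Length differences in these experiments arise when an array supplies enough Smad, in a useful place and at a useful time, for carriers to outgrow their siblings. Reaching the correct tissue does not guarantee that. In C. elegans, rol-6 and dpy-7 promoters can function in the hypodermis yet produce no Smad rescue. Their molt-linked cycling might be responsible, although that is untested.

Order primers for elt-3 instead. Findings differ among labs even in C. elegans and may not transfer to your species, so keep rol-6 as a comparison and check both patterns with reporters.

1. Confirm that the deletion is null, since residual mutant protein could interfere.
2. Find the attainable rescue using the gene's own promoter. Retain small introns, remove large ones that might carry enhancers, and verify that any tag preserves function.
3. Inject the elt-3 construct alone, anticipating only partial recovery. Test the other drivers singly too, including myo-2 for pharyngeal muscle and a marginal cell driver corresponding to marg-1.
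4. Co-inject the pharyngeal pair with and without each hypodermal construct. Include any that failed alone, because they may add considerable growth in combination. That increment suggests a hypodermal contribution.
5. Start several lines per mixture from fluorescent larvae, so that adult size cannot influence your picks.
6. Photograph synchronized animals in early adulthood and again when all are laying, since rescued worms can mature sooner. The C. elegans times are 96 and about 120 hours after egg laying at 20°C, which you should adjust for your strain.
7. Calculate 100 × (carrier mean / non-carrier sibling mean − 1) for each line, and set it against the native-promoter value.
8. If pharyngeal drivers rescue, look for hypodermal leakage in long exposures. Also confirm that they cannot rescue a dpy-7 mutant when driving dpy-7.

Report which tissues can contribute to growth. Whether they are normally required is a separate question.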